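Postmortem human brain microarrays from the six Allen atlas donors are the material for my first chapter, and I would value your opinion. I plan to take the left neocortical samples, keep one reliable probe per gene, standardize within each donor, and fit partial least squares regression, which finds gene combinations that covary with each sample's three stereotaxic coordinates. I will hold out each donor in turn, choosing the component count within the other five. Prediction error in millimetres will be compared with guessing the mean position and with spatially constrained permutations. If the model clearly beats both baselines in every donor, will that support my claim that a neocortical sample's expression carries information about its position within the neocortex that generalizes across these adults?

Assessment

Samples from one brain share genetics, agonal history and tissue handling, so our first concern is whether the model could succeed by recognizing donors. Holding out a whole donor removes that route, and choosing the component count within the other five keeps the test coordinates out of the tuning. Standardizing the held-out brain uses only its expression values, so it reveals no positions. It does mean that we are locating samples relative to others from the same brain, which is compatible with the claim. Choosing probes for reliability likewise does not select them for predicting position.

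Spatial smoothness comes next. Neighbouring samples resemble each other, so freely shuffling them would give an unrealistically easy null. The spatially constrained permutations address that. Moreover, if each brain had its own arbitrary smooth pattern, weights learned in five would have no reason to point the right way in the sixth. Successful transfer requires a shared pattern, which is what we are proposing.

We might also worry that gross anatomy or cell composition does the work. Restricting ourselves to left neocortex removes easy contrasts with cerebellum and subcortex, and avoids asking expression to separate nearly symmetric hemispheres. Gradients in cell types or myelination may well contribute, but these would be sources of positional information, and we are making no claim that the genes cause the positioning.

Finally, six donors are few, and overlapping training sets mean that the folds are not six independent experiments. That would matter for a population estimate, but our claim concerns these adults and demands success in every one. Registration error adds noise to the coordinates, which should mostly make that standard harder to meet.

Yes, clearly beating both baselines in every donor would support the claim as worded, and I am confident in that reading. We would have shown that neocortical expression carries positional information that transfers across these adults, so the chapter can go ahead as planned.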